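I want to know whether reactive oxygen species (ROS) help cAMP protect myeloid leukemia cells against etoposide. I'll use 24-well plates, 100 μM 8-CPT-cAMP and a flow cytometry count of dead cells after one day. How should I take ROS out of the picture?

Whatever you add, you'll be measuring a contribution by subtraction, which lumps the additive's side effects in with its intended one. Catalase, used to destroy peroxide in honey, also weakens another antibacterial ingredient, so peroxide gets too much credit.

Likewise, an antioxidant that becomes lethal in your mixture would make ROS look essential for survival. N-acetylcysteine does this with 8-CPT-cAMP in B-cell precursor leukemia, causing apoptosis without any DNA-damaging treatment, apparently by a route separate from scavenging. Your myeloid cells may or may not follow suit.

Start with 100 μM ascorbate an hour before the agonist, and confirm that ROS fall. Without etoposide, compare vehicle, ascorbate, agonist and both at 24 hours. Proceed only if the pair is tolerated, since testing the scavenger alone cannot reveal an interaction.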